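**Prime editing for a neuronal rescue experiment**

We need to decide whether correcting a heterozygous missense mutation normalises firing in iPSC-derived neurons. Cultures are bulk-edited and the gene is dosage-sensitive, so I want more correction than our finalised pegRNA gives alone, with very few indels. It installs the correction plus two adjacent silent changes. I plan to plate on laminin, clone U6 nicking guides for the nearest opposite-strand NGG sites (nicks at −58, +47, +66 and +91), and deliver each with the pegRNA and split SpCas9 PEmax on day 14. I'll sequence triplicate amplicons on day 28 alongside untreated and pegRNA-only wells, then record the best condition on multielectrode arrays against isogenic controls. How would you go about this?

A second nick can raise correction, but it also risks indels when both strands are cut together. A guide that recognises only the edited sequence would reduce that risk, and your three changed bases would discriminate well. Its target must overlap the edit, and your four sites are too distant for that. But they came from an NGG search, so is there another PAM that PEmax could use closer in? Ordinary SpCas9 has some activity at NAG, and allowing it roughly doubles the candidates. Nicking would be less efficient, but this nick only has to bias repair of an edit already written, so modest activity might suffice. It would also come mostly after editing, limiting the paired nicks that could destroy a neuron's only healthy copy. I cannot promise that a suitable site exists or will be active, but finding out is cheap.

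Before cloning, write out the edited sequence and search the opposite strand for NAG guides, favouring a newly created PAM or changed bases within about ten bases of it. Run any candidates beside your four guides in the planned triplicates. Take forward the guide with the best ratio of correction to indels, provided its indels are low and it gives more intact, normal-coding reads than the pegRNA alone.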